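A test that recognises one version of something will call the other versions absent. Consider searching DNA for sites where two identical proteins bind. You look for their preferred sequence twice over, but at very tight spacing one protein may favour different letters, and those sites never appear in your results.

Or consider β-sheets in peptide fibrils, usually identified by one X-ray scattering peak. Certain fibrils contain sheets yet give no such peak, perhaps because their strands pack at a slant. Both tests demand a feature that the target can do without.

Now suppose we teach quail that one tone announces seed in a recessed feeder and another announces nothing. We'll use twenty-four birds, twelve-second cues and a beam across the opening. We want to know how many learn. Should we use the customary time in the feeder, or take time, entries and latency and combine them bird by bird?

Again we risk demanding a dispensable feature and missing whatever lacks it. Staying put is our doubled sequence, our scattering peak. A bird could know the tones perfectly, show it by rushing over or bobbing in repeatedly, and drop out of our count.

Take the second route. Rats with identical training divide their learning differently among these measures, and the best measure can change with experience. For quail that's a suspicion, so plot and report all three for each bird. Subtract latency from cue length, standardize each measure across all of that bird's trials, and add its own first principal component, signed toward approach. Count a bird as failing only if none of these separates the tones.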